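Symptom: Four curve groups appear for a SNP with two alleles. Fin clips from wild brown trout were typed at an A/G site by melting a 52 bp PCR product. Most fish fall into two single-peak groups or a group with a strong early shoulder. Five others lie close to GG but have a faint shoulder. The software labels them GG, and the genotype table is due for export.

Accepting GG could record heterozygotes as homozygotes. A variant under either primer, even at its 5' end, can delay amplification of the A chromosome and pull the curve toward GG.

Rerun the five fish, withholding their calls if the shape persists. Use outside primers to sequence about 500 bp around the SNP from one of them, a normal heterozygote and a homozygote. The short product cannot reveal such variants because the primers overwrite them. If either primer site varies, replace the assay, or move the primer and validate again.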